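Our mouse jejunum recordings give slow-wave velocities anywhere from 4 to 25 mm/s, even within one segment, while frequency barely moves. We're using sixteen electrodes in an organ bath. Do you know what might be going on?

My first suspicion is that the waves are changing direction relative to your electrodes. Jejunal pacemaker sites wander and compete while frequency stays almost constant. If you calculate velocity along one axis, an oblique front looks too fast: a true 6 mm/s becomes 12 at 60 degrees and about 23 at 75. Electrodes near an origin or collision also activate almost together, so your high values are the most suspect.

I'd work through it in this order:

1. Map activation times for twenty or so consecutive waves. If high speeds coincide with oblique fronts, reversals or origins within the array, geometry is your answer. With a grid, fit local velocity vectors and exclude origins and collisions. A single row can't resolve angle, so keep only waves crossing it in sequence, or rearrange it as 4 x 4.

2. Check the timing marks. At 1 mm spacing, your range represents delays of 250 to 40 ms, so jumping between components of a broad waveform could explain much of it. Use the steepest negative slope consistently, exclude spikes, and fit across at least four electrodes. Timing errors usually produce isolated jumps in otherwise smooth maps.

3. Suppress movement, which contaminates recordings at the slow-wave frequency. Nifedipine or nicardipine at about 1 µM reduces contractions while largely preserving slow waves. Protect it from light and allow about twenty minutes. If the spread narrows, motion or spikes were probably contributing.

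4. Look for a shared signal. Deflections appearing simultaneously on every channel suggest reference pickup or poor contact. Move the reference away from the tissue and reseat the electrodes.

Your steady frequency makes temperature drift unlikely. For the next run, pin segments at consistent, gentle stretch, equilibrate for 30 to 60 minutes, and record for at least five. Report median velocity per segment alongside the fraction of waves that propagate cleanly. If the maps stay ambiguous, a denser grid or calcium imaging should resolve the fronts. That is also worth trying if high speeds persist in clean maps, since sparse electrodes may make several small fronts look like one smooth, fast wave.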